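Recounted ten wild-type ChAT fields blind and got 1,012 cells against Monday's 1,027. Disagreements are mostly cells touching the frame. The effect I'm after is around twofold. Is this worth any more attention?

No, your counting is fine. The totals differ by 15 cells, or about 1.5%, which is negligible against a twofold effect.

For cells touching the frame, count those on the top and left edges and exclude those on the bottom and right from here on, in both genotypes. There's no need to redo these ten fields. Carry on counting blind, and use the mouse as your n when you compare groups.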